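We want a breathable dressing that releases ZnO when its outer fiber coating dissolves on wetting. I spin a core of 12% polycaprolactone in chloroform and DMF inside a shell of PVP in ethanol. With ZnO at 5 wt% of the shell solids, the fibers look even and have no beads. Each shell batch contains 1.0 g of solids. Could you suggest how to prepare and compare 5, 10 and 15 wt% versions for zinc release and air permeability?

Go ahead with ZnO in the shell solution. That placement causes trouble when the core is liquid silicone awaiting a cure, because the fibers can merge into an airtight film once the PVP is removed. Your core is polycaprolactone, which becomes solid through solvent loss and needs no crosslinking. There is no reason to add a separate particle attachment stage, and a soluble shell suits your aim of releasing the ZnO.

1. Weigh the shell solids. ZnO mass equals the target fraction times total solids, so use 50, 100 and 150 mg of ZnO with 950, 900 and 850 mg of PVP. Include a control with 1.0 g of PVP alone.
2. Sonicate the powder in the ethanol, add the PVP and stir until dissolved. Spin promptly so that settling does not change the dose.
3. Make at least three independent mats per formulation in a mixed order. Keep the core feed, collection time and humidity consistent, and record any voltage adjustments.
4. Dry the mats under vacuum at room temperature. Avoid a hot oven, since polycaprolactone melts near 60 °C, and check residual solvent before any work with cells.
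5. Record thickness and mass per area, and inspect the fibers for beads and clumps. Digest a weighed piece to determine its starting zinc content.
6. Measure airflow at one fixed pressure difference on dry mats and on mats wetted as they would be in use.
7. Soak equal areas in a fixed volume of test fluid and assay zinc over time. Acid-digest the samples to count both particles and dissolved zinc. The released fraction is cumulative zinc in the fluid, corrected for sampling, divided by starting zinc.

Choose the lowest loading that meets your release and airflow targets, then assess its compatibility with skin cells.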